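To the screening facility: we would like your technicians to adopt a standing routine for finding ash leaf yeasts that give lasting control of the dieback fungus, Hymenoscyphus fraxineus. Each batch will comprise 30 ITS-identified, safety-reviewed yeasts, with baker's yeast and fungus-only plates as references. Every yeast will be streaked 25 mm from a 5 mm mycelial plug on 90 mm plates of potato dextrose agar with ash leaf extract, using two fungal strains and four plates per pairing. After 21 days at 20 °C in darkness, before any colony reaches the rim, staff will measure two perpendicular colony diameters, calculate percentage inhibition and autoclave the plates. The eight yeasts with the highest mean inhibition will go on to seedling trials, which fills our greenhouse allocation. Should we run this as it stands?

The layout is adequate for measuring growth inhibition. Two fungal strains and four plates per pairing should support a coarse ranking, and reading before colonies reach the rim avoids a ceiling on control growth. Perpendicular diameters dilute a one-sided effect, but do so consistently if orientation is fixed. Baker's yeast provides a reference for ordinary nutrient competition. Agar cannot reproduce a leaf, but the seedling trials exist to address that.

The unresolved step is from a small colony at day 21 to lasting control. Every measurement is made with the yeast still present, so a fungus that has merely paused can score the same as one that is irreversibly damaged. On leaves, where yeast populations fluctuate with rain, drying and sunlight, suppression that needs continuous exposure risks fading. The routine could therefore give reproducible rankings while filling all eight greenhouse places with reversible inhibitors. Seedling trials could not rescue a more durable candidate ranked ninth, and immediate autoclaving destroys the material that would distinguish them.

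That distinction is cheap to obtain from the existing plates. Mycelium moved away from the yeast will either resume growth like the control or remain impaired. Prompt recovery would not make a yeast useless, since a persistent leaf coloniser might sustain suppression, but failed or delayed recovery is evidence of durability that diameter alone cannot supply.

The routine should be adopted with a recovery step before autoclaving. Staff should transfer a plug from the yeast-facing margin of each inhibited colony to fresh, yeast-free medium, alongside margin plugs from the reference plates, and measure regrowth over a further two to three weeks, disregarding transfers that carry yeast over. Among clear inhibitors, the eight places should go first to those leaving the least regrowth in both strains, with percentage inhibition deciding ties. Confidence is high that the present readout cannot establish durability, although how much the shortlist will change is unknown.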